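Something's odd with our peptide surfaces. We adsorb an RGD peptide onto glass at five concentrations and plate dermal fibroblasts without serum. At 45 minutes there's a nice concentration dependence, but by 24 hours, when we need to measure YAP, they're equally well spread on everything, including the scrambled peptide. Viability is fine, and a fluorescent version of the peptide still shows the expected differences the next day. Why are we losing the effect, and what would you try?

Your fibroblasts are most likely making their own adhesive surface. Even in sparse cultures without serum, they secrete fibronectin within hours, and it adsorbs to any glass the peptide leaves exposed. By 24 hours they are probably spreading on that, which would explain why the scrambled control catches up while the fluorescent peptide differences remain. This masking doesn't happen in every system, so confirm it in yours.

The quickest check is to stain unpermeabilised samples for cellular (EDA) fibronectin at 45 minutes and at 4, 8 and 24 hours, including bare glass to show the background. Matrix appearing beneath cells as they spread on the glass and scrambled peptide would support this. Measure cell area and YAP in parallel wells, because you may find a usable window. YAP responds within a few hours of plating, so if the 24-hour endpoint is negotiable, reading it at 2 to 4 hours is the easiest fix. Blocking with 1% heat-denatured BSA can help over that period, but is unlikely to hold overnight.

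If you need 24 hours, I'd move to a background that resists protein adsorption, with the peptide tethered to it by one end. Mix PLL-g-PEG with its RGD-bearing version, keeping total polymer at about 0.1 mg/mL, and coat plasma-cleaned glass for 30 to 60 minutes. Start with 0, 1, 5, 25 and 100% RGD polymer, plus a scrambled control. Trust the series only if the PEG-only and scrambled surfaces stay almost free of cells for the full 24 hours. If they don't, covalently attached PEG-silane or a PEG hydrogel with coupled RGD is more durable, though you'll need to hold gel stiffness constant because it also affects YAP. If you need a known ligand spacing, couple thiol-terminated RGD to gold nanodot arrays with PEG between the dots.

Should spreading still converge across RGD densities while the controls stay clear, even your lowest density may be enough given time, so extend the series downwards until attachment fails. Fibronectin knockdown can test for a remaining contribution from secreted matrix. I'd avoid cycloheximide and integrin-blocking antibodies as fixes, since both confound the YAP readout.

Seed sparsely, around 2,000 to 3,000 cells per cm², and score nuclear to cytoplasmic YAP in isolated cells, because cell contacts can mask a surface effect.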